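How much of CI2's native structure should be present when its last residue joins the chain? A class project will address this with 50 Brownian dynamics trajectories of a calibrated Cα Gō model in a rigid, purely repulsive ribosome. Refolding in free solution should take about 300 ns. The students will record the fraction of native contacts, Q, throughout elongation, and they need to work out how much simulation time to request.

The recorded Q arises from two simultaneous processes, the arrival of residues and the rearrangement of the chain.

1. Let s be the real time per residue and F the experimental refolding time. Each addition then lasts s/F refolding times.
2. Let t and f be the corresponding simulated times. Each simulated addition lasts t/f refolding times.
3. Assume that refolding time is an adequate clock for the chain's motion in the tunnel. Equating the ratios gives t = s × (f/F).

Because the third step is assumed, the formula supplies a starting estimate. An interval is justified when making it tenfold longer leaves mean Q at each length unchanged within sampling uncertainty.

For this CI2 system, that is already known to hold at 100 ns, where t/f is about one third. Cutting t to 10 ns makes the ratio about one thirtieth. Although that seems able only to suppress folding, it actually inflates Q during synthesis and would exaggerate the structure the students want to measure.

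Growth thus requires about 64 × 100 ns = 6.4 µs per trajectory. The class should use 100 ns per residue and request about 320 µs for elongation.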